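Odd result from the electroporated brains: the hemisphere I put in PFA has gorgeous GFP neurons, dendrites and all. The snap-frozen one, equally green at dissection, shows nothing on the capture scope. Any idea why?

Most likely the GFP washed out. It's a small soluble protein, and freezing ruptures membranes, so in unfixed sections it diffuses away on thawing or in the first liquid. PFA anchors it in place. Ethanol, xylene and drying can also quench whatever remains.

To tell these apart, image a fresh section dry, straight after cutting, then after each processing step. An absent or smeared signal suggests leakage, while crisp cells that fade on dehydration mean quenching. Put a PFA section on the capture scope too, to check its optics, and confirm you're cutting through the electroporated patch.

- For the frozen hemisphere, barely warm sections onto precooled slides, keep them frozen, then go rapidly through 70%, 95% and 100% ethanol and xylene. The signal may remain poor. Otherwise, dissect the region using the fixed side as a rough guide, if both were labeled comparably.
- If you need only somata, pilot that handling on new brains embedded fresh, without snap-freezing first.
- If you need dendrites, electroporate a multipass transmembrane fusion such as ChR2-YFP, which stays put unfixed (farnesylated GFP doesn't). Pilot it in your region.
- Alternatively, fix before freezing. Start with a brief 2 to 4% PFA perfusion and 1 to 2 hours of postfixation, then RNase-free 30% sucrose overnight at 4°C. Cut at 10 to 14 µm and minimize dehydration.
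- If you need top-quality RNA, dissociate fresh tissue and sort the green cells.

Fixed material needs an FFPE-type RNA kit with proteinase K, so check yield on a spare section first. Anti-GFP staining won't recover protein that has washed away.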